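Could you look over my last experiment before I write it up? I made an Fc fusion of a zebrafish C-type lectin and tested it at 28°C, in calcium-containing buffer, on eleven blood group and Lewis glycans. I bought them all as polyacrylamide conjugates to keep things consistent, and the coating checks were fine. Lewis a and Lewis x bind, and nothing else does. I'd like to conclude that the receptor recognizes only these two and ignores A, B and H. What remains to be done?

Your two hits are promising, but "only" needs more work. Using one backbone can make a receptor look too selective, because even a well-coated glycan may be displayed in a form it cannot bind. We don't know how common that is, so test it directly.

First, and above all, buy the same eleven on human serum albumin, noting linkers, chain lengths and loading. Plate them beside the polyacrylamide versions at about 10 µg/ml, with both plain carriers. Recheck coating, titrate the fusion protein and subtract the corresponding blank. Keep comparisons within each carrier.

Second, run everything at both 28°C and 4°C to catch weak interactions.

Third, try ABO- and Lewis-typed saliva from secretors and nonsecretors. Binding that follows secretor status would put your negatives in doubt, though it would not identify the ligand.

Fourth, compete the hits with soluble conjugate, initially near 400 µg/ml, against a non-binding control.

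In the paper, describe binding on just one carrier as presentation-dependent and show both results. Claim no detectable binding only where both carriers fail at both temperatures, controls work and saliva raises no conflict.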